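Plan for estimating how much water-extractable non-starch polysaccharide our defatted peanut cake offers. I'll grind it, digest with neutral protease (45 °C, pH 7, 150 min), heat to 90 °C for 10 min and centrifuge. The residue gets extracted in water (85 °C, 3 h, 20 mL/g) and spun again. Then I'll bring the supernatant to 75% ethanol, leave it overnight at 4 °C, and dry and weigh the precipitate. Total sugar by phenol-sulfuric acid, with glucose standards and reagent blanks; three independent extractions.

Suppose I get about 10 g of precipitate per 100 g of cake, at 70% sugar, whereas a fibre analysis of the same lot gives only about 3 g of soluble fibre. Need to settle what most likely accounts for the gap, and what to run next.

I have about 7 g of sugar in the precipitate against 3 g of soluble fibre, so I need roughly 4 g of extra carbohydrate. Residual protein and ash can explain much of the non-sugar mass, but not that.

I'll follow a starch granule, since peanuts contain starch and defatting concentrates it, to very roughly 5–12% of the cake. At 45 °C it stays largely intact while the protease strips away the surrounding protein. At 90 °C it swells and gelatinises. Some leaks into the first supernatant, but much sediments with the residue. It then spends three hours at 85 °C leaching into water, precipitates overnight in ethanol, and finally reads as glucose in phenol-sulfuric acid. Nothing in my procedure digests it, whereas a standard fibre analysis deliberately removes it with amylase and amyloglucosidase. There is plausibly enough to supply most of the gap.

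Could it be sucrose or raffinose-family sugars instead? They dissolve early, mostly leave in the first supernatant, and largely stay dissolved in 75% ethanol, so several grams of carryover is unlikely. A pectin chain might be loosened from the wall by my long heating and add something. However, the fibre method also includes a hot step, and my first spin discards readily soluble polysaccharide, which pushes the other way.

I think co-extracted starch most likely explains the gap, so I shouldn't report either 10 g or 7 g as non-starch polysaccharide. I'll run an enzymatic total-starch assay on the precipitate, with a free-glucose blank, expecting roughly 40% starch if it explains the whole difference. Then I'll repeat the extraction with thermostable alpha-amylase followed by amyloglucosidase before precipitation, wash the pellet with ethanol, and correct for protein and ash. I'll treat the first supernatant likewise to recover what I was discarding. I expect the corrected total to fall much nearer 3 g per 100 g.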